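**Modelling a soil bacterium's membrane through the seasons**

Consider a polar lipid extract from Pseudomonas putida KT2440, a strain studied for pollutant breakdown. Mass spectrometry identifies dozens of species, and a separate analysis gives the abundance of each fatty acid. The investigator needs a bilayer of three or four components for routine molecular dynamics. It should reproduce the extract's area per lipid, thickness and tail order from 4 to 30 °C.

Minor lipids matter collectively, because their assorted lengths and kink positions frustrate packing. A model containing only the leading native species can therefore be too thick and may partly gel on cooling.

Begin by classifying every measured chain as saturated, unsaturated or cyclopropanated. Choose lipids that reproduce these totals along with the headgroup proportions. Each class's share is Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its chains in that class and Nᵢ its total chains. If fewer than half the chains are saturated, be prepared to include a lipid with none.

Correct saturation does not replace the missing variety. To offset that loss, represent the cis-unsaturated chains with 18:1 Δ9, even where the organism makes Δ11. The more central bend disturbs neighbouring tails more strongly. For the same reason, use cy17:0 cis-9,10 for cyclopropanated chains.

This approach derives from CHARMM36 models of E. coli lipids, and findings elsewhere vary. Verify it by plotting area, thickness and tail order against temperature for both reduced and complete mixtures. Retain the complete mixture for permeability, compressibility or lipid sorting around proteins.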